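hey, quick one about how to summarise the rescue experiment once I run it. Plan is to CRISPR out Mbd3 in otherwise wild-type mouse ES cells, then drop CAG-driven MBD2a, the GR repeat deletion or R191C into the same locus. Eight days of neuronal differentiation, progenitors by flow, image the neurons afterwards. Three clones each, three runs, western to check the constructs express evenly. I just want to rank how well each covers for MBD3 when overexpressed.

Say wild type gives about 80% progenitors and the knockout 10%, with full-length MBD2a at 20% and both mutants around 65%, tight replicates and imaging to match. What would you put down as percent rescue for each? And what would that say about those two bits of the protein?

The natural scale sets the knockout at zero and wild type at 100%, so it's worth asking what else separates those references from your clones. Wild type has native MBD3 expression and hasn't been through targeting, so a CAG-MBD3 line might top out somewhere other than 80%. That wouldn't cancel from the absolute percentages, but all three constructs share the denominator, so their ranking would hold.

Endogenous MBD2 is also still present and could compete for NuRD. It's the same background in every line, though, and the CAG products should outnumber it. With even westerns, neither that competition nor small dose differences is likely to explain a 45-point gap across independent clones.

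I'd calculate rescue as (construct − knockout)/(wild type − knockout), using each run's own controls. That gives about 14% for MBD2a and 79% for each mutant, with the mutants tied, and I'd show the raw fractions alongside. Overexpressed MBD2a covers poorly for MBD3, and both the GR repeat and an intact methyl-CpG-binding domain hold it back, since disrupting either removes most of the barrier. Neither feature is needed for substantial rescue. Because R191C impairs methyl-CpG binding, a sensible model is that the two help tether NuRD to methylated DNA, and loosening that makes MBD2a more like MBD3. You'd need binding or localisation data to show they share that mechanism, as the GR repeat could also act through protein partners.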